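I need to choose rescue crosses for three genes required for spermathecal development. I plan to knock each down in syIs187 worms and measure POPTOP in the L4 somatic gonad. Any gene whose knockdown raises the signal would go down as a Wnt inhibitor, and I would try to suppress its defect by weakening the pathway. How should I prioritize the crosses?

Most people would start with the brightest knockdown, but that gene could be an activator. In this tissue, warmed temperature-sensitive mutants of the activator LIT-1 are two to three times brighter than wild type, so your crosses might weaken an already weak pathway. Results differ between labs, so check the reporter's direction in your L4 gonads using those mutants and stage-matched, identically warmed controls. Then score GFP::POP-1 localization and cell fate for each knockdown. Begin crosses only for genes where both point to excess signaling.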